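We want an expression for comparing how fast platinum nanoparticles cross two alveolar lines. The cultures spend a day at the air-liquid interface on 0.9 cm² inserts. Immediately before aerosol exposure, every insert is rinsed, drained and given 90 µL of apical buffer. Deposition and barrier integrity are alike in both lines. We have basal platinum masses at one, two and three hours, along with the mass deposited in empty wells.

Divide each basal mass by the deposited mass, because this fraction is the basis of the comparison. It could mislead if each line still carried the surface liquid it had built under air, since a deeper layer dilutes particles and may delay them. Here those layers were replaced with equal volumes of buffer, about a millimetre deep, so the ordinary derivation holds.

A dose D per unit area on an insert of area A supplies a mass DA. If the blank-corrected mass accumulated below by time t is M(t), the fraction that has crossed is F(t) = M(t) / (DA). Include in M(t) any platinum removed in earlier samples.

Between times t₁ and t₂, the average fractional crossing rate is therefore [F(t₂) − F(t₁)] / (t₂ − t₁). This rate reflects passage through the buffer, cells and membrane. The buffer and membrane are common to both lines, so a reproducible difference points to the cell layers. Calculate the rate over the same interval for each line, and report the difference with its uncertainty across independent cultures.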